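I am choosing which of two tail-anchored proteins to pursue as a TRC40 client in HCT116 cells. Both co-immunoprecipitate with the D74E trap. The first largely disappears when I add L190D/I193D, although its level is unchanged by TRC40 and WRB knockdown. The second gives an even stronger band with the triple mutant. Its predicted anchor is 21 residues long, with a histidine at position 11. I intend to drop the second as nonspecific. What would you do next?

Keep both for now. Your second protein has a central transmembrane histidine, like the golgins that L190D/I193D retains or enriches. Those substitutions may change the groove's preference, so a stronger band does not establish nonspecific binding.

The decisive addition is D74E/L190K/I193K. Express it beside your two traps, wild type and empty vector. Immunoprecipitate from ultracentrifuged cytosol without detergent or crosslinker, divide each client band by its bait band, and compare with D74E.

If the second protein stays with aspartates but falls with lysines, that suggests charge-sensitive groove binding. If it stays with both, consider another mode, such as chaperoning. Also check whether the traps make it diffuse by immunofluorescence and whether digitonin washes that pool out.

Then replace the histidine with a hydrophobic residue and see whether the aspartate mutant loses it. This matters because the charge explanation is unproven and draws on only three related golgins.

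Your first protein looks like an ordinary groove binder. Its stability after knockdown suggests a backup route, which says little about how TRC40 holds it.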